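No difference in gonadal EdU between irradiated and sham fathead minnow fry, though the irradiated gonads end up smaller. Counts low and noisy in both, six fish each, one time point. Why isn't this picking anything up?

Most likely the assay is too thinly sampled, and may be mistimed as well. With six fish and a few labeled cells each, counting noise could hide a large effect. Radiation also tends to cause arrest and cell death within hours to days, after which survivors can cycle normally in a permanently smaller gonad.

Since the shams are low too, first check the gut in your existing sections. If it is weakly labeled, suspect uptake or detection, and try fresh click reagents and 200 to 500 µM EdU for four to six hours. If it is bright, the gonad probably just has few cells in S phase, so score serial sections through the whole organ. Add Vasa staining and report the labeled fraction of germ and somatic cells separately, along with total germ cells per fish. Fewer germ cells with a normal labeled fraction would point to earlier loss or arrest.

Next time, sample at about one, three and seven days after irradiation, with 10 to 12 fish per group from replicate tanks. Add cleaved caspase-3 or TUNEL at six and 24 hours, since dying cells clear quickly. Record body length too, because smaller fish have smaller gonads, and separate the sexes if you can.

If labeling stays sparse, extend the soak to 24 hours, or make total germ cell number your main endpoint. In larval zebrafish, EdU immersion can miss dividing germ cells even when the soma labels well. That isn't consistent and may not apply to minnows, but if sham germ cells stay blank, check them with phospho-histone H3, which needs no uptake.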